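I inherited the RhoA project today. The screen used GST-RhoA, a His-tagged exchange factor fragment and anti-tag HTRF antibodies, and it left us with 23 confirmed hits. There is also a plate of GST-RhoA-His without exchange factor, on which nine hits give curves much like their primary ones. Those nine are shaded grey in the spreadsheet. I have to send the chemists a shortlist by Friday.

Before I drop anything, I need to run His-GST alone. The existing control contains RhoA, so a RhoA ligand could lower both signals through one binding event. Perhaps it changes how GST-linked molecules associate. That is unproven, but I cannot call those nine artefacts yet.

I will titrate GST-RhoA-His to the primary signal, then use His-GST at that same concentration with identical antibodies and buffer. All 23 get dose responses in the three assays. From the 665/620 nm ratios, I will calculate inhibition as 100 × (vehicle − compound) / (vehicle − background), checking the donor channel for optical effects.

Anything that inhibits His-GST near its primary potency goes. Grey compounds that spare it become candidate RhoA binders, and compounds flat in both controls stay too. I will test both groups by thermophoresis on GST-free RhoA, since I don't know how well this pattern predicts binding, and aggregation could mimic it. Co-immunoprecipitation normalised to bait and cellular RhoA activation come afterwards.

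If the plate isn't ready by Friday, the nine go on the shortlist as provisional.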